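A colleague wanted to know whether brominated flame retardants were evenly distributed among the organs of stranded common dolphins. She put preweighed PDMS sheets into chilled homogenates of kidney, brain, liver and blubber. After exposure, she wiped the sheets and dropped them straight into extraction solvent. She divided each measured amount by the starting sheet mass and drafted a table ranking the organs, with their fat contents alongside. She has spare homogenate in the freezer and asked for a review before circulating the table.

The procedure lacks a second weighing. Lipid enters PDMS with flame retardants dissolved in it, and wiping removes only what is on the surface. Her values are therefore too high, by a margin that depends on the organ.

She cannot repair this from the fat column. Kidney is leaner than brain but can be expected to put about twice as much weight on a sheet, roughly 0.6% versus 0.3%. Applying one allowance everywhere would leave her ratios exactly as biased as they are now. The likely excess is around 7% for brain and 15% for kidney, rising towards 30% for any sheet that gained 1.2%. A severalfold contrast would survive, but close rankings might not.

I recommend repeating the exposure with the spare material.

1. Take microbalance weights of dry, solvent-washed sheets in at least two thicknesses between 125 and 350 µm. Set up replicates and procedural blanks, with enough tissue to hold depletion under 5%.
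2. Keep the jars at 4 °C. Oily blubber can sit undisturbed for two to three days. Lean homogenates need seven to nine days, with the sheets repositioned eight to ten times a day.
3. Before any solvent touches a sheet, wipe it, give it a quick water rinse, dry it and reweigh it. Record its own gain as a fraction, f, of its starting mass, m.
4. Extract it, subtract the blank to get the amount A, and compute the polymer concentration, C = A / [m(1 + Kf)]. Use each compound's lipid/PDMS partition coefficient for K, or 23 as an approximation. Multiply C by K for the equilibrium lipid-based value.
5. Verify that thick and thin sheets agree after correction, as they should at equilibrium.
6. Rank the organs dolphin by dolphin, showing the values before and after correction.

The gains I have suggested have little evidence behind them and should never replace her measurements. Some dolphins may show the opposite order, and added weight only approximates lipid. Her blanks and replicates will matter most for brain, where scatter can be nearly as large as the gain.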